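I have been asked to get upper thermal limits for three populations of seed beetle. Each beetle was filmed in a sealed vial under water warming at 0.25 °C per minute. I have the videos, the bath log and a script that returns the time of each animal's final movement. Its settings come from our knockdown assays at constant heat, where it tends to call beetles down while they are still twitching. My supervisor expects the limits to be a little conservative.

I can't carry that expectation over to a ramp. Missed twitches pull the endpoint early, but a single bubble after coma pushes it late, and warming water may produce noise that the static threshold never allowed for. Overestimation is the likelier bias here. At our rate, a detection eight minutes late adds 2 °C. The evidence for this direction is narrow and the cause is inferred, so I need my own check.

I'll run dead beetles through the whole ramp and reset the threshold from their signal. Then I'll sum activity in 15-second bins, subtract the threshold and set negatives to zero. Plotted against measured temperature, activity should peak and collapse. Any endpoint well beyond the collapse sends me back to the video.

Most importantly, I'll score some beetles from each population by eye, calculate automated minus manual limits, and test whether the gap depends on population. I'll also compare last midline crossings and total distance moved. Until then, I'll describe these limits as relative values that may run high.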